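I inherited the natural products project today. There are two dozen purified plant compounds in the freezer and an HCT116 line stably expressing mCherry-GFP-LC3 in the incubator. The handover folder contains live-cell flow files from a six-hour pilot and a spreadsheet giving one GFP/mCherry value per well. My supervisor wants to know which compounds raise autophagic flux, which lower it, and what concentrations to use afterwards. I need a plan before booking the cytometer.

Both colours of this reporter are lost in lysosomes, GFP through acid quenching and mCherry through later degradation. Within six hours red may have fallen nearly as much as green, so the spreadsheet could be dividing away my effect. It could also conceal an inhibitor that raises both. I need a separate score for each colour. Findings elsewhere are mixed, so I will check the pilot's raw red intensities first.

1. I will make HCT116 cells expressing mCherry-GFP without LC3 and give them every treatment in parallel. Even a few percent of nonspecific change could distort these modest effects.
2. I will run a starvation time course and pick an early point when both colours drop beyond replicate noise. The cells must stay unfixed to preserve lysosomal acidity.
3. For each line and colour, I will calculate F = treated median / same-plate vehicle median.
4. I will correct it using R = F(LC3 line) / F(control line).
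5. I will record autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry). Activation scores above zero, and inhibition scores below.
6. I will plot the pair, drawing thresholds from vehicle variation in at least three independent experiments.
7. I will choose inducers by green loss. Accompanying red loss supports complete flux, and its absence suggests slow or limiting degradation.
8. I will titrate the hits, since the best dose for formation may do nothing for degradation.

For validation, bafilomycin A1 should largely block both losses, whereas brief proteasome inhibition should not. GFP-Rab7 turnover and LysoTracker, in separate cells, will identify doses that spare general endolysosomal activity. I will blot LC3 with and without bafilomycin, and test fed and starved cultures against their own controls because effects can reverse.

Separate scores are not proven superior to per-cell ratios, so I can still use those wherever I verify that mCherry holds steady.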